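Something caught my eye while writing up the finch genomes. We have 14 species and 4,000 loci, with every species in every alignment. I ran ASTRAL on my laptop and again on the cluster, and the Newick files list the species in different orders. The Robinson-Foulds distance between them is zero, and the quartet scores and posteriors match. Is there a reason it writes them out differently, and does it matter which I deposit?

They are the same tree, and you can deposit either. A Robinson-Foulds distance of zero means the unrooted topologies are identical, and your scores and posteriors agree too.

Newick lets the branches at any node be written in any order, so one tree has many valid spellings. The order ASTRAL uses can depend on the order of the input, the program version or the Java environment. Its trees are also unrooted, so the apparent root in the file is arbitrary unless you specified an outgroup.

Pick the run whose log you have, root the tree on your outgroup so that it matches your figure, and check that the support values stayed on the right branches. Deposit it with the gene trees, the ASTRAL version and the command.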